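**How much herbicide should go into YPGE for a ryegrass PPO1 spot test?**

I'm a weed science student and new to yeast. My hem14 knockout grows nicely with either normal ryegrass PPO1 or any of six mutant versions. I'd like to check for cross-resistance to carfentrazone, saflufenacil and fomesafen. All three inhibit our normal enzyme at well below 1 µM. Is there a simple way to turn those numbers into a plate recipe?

Most people would first add a small multiple of the IC50 to their everyday medium. That tends to leave the normal strain growing, which conceals any advantage the mutants have. Plates can need 200 to 600 times the IC50, and no single pH can be assumed to suit your whole panel.

Saflufenacil probably gets into cells in its neutral form, which is about 96% of the total at pH 3 and only 2.5% at pH 6. Carfentrazone goes the other way and performs better at pH 6, so you have to try each compound.

Begin with two lots of YPGE, one at pH 3 and one at pH 6. Hold back the acid until the sterilized agar has cooled, or it may not set. Make 100 mM stocks in DMSO, noting whether you bought carfentrazone as the acid or the ester.

For a liter of medium, 5 mL of saflufenacil stock gives 500 µM, the starting dose at pH 3. For carfentrazone, 1 mL gives 100 µM, the starting dose at pH 6. Watch for crystals or cloudiness. The corresponding blanks contain 0.5% DMSO at pH 3 and 0.1% at pH 6, and any other condition needs its own blank. Confirm that these support every complemented strain but not an empty-vector strain.

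Next comes the step that matters most. Plate only the normal allele, at both pH values, stepping twofold above and below those doses. Pick the recipe for each herbicide that virtually stops it. My numbers come from limited experience with one enzyme in one host, so don't skip this.

Now run your mutants alongside the normal allele, with around four biological replicates, and score growth relative to the blanks.

With fomesafen, even 500 µM may have no effect at either pH. If the normal allele grows, you cannot call anything cross-resistant, so move that compound to enzyme or greenhouse tests. Also avoid reading your final doses as a potency ranking or a measure of field resistance.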